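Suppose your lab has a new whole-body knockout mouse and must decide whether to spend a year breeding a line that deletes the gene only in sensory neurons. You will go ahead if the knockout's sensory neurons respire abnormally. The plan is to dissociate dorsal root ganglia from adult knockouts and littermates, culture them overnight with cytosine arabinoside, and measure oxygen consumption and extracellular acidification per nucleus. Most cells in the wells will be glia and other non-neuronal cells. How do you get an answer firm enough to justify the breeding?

Wash the neurons out of a few sister wells of each genotype, and measure what remains before you consider purifying anything.

You might expect the most numerous cells to dominate the measurement. But in adult rat dorsal root ganglion cultures kept overnight with cytosine arabinoside, about nine cells in ten are non-neuronal, and wells depleted of neurons give little oxygen consumption and little acidification. A head count can send you into a purification you never needed. Yours are mouse cells, so you have to find out whether they behave that way too.

Here is how. Shortly after plating, wash the chosen wells repeatedly with medium. Neurons hold on to plastic less firmly than the other cells, so most come away. The next day, record both rates from washed and mixed wells on one plate. Then stain with NeuN and DAPI, and subtract neurons from total nuclei to count the non-neuronal cells.

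Divide the washed-well rate by that well's non-neuronal count, multiply by the non-neuronal count of a mixed well, and divide by the mixed-well rate. That gives you a rough non-neuronal share. Work it out for each readout and each genotype. Why each genotype? Your gene is missing from the glia too, and their metabolism could change while their numbers stay the same.

Next, compare the proportions of neurons. If neurons supply nearly all the signal, a knockout culture with 8% neurons will read about a fifth lower per nucleus than a control with 10%, even with perfectly healthy neurons.

If the non-neuronal share could account for the genotype difference, try enriching the neurons before committing. If it is too small to do so, and the proportions match, keep the mixed culture and let that difference justify the breeding.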